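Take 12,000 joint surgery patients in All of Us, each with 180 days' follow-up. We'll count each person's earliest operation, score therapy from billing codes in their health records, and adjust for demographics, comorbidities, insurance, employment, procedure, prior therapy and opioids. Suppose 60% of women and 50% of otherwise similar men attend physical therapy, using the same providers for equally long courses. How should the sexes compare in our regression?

Let's start with what our outcome responds to: a therapy code reaching a record that All of Us receives. A patient who attends an independent clinic may leave no such code, so we could miss a large share of real attendance. To erase the sex difference, though, we would have to capture women's therapy only five-sixths as often as men's. With the same providers and equally long courses, both sexes have about the same chance of leaving a code, so that is unlikely.

Equal undercounting does change the scale. With complete capture, 60% against 50% gives a risk ratio of 1.2 and an odds ratio of 1.5. If we capture half, we see 30% against 25%, which leaves the risk ratio at 1.2 but lowers the odds ratio to about 1.29. If the sexes truly attended equally, the same undercounting would give us ratios near 1.

Could something else supply the signal? Therapy for unrelated problems, such as pelvic floor disorders, might add codes for women. It would have to involve several percent of them within these 180 days to rival our gap, which is improbable, and adjusting for prior therapy absorbs some of it.

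So we should find that women have higher adjusted odds of therapy, with an odds ratio between roughly 1.2 and 1.5, nearer the lower end the more therapy goes unrecorded. With 12,000 patients and a reasonable sex balance, that should be detectable, although our recorded attendance rates will probably understate the real ones.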